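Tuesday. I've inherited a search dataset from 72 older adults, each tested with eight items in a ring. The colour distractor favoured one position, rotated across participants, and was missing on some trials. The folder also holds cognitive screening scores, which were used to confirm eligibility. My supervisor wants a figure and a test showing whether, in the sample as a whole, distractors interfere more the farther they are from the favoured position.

Those screening scores made me pause. If I were correlating them with each person's learned suppression, I would have to separate suppression from capture, since more distractible people have more to suppress. I would also need to see whether the score stayed reliable without extreme participants.

But screening only determined who took part, and the requested result is an average curve. Every participant contributes at every distance, and I am making no claim about who learns best. The standard repeated-measures analysis answers this.

I'll calculate each person's mean correct response time for distractors zero, one, two, three and four steps from the favoured position. Subtracting their no-distractor mean will express these as interference, which I'll plot with within-participant intervals. Then I'll test the linear trend across distance and report its slope and confidence interval.

I'll also check the trend over steps one to four, so that a dip at the favoured position alone isn't mistaken for a gradual spread. After a look at the error rates, I can send the figure.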